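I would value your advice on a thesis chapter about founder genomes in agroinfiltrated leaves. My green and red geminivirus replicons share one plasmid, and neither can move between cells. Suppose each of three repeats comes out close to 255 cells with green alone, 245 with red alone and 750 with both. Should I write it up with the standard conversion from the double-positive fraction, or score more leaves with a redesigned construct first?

The standard conversion would be fine. It underestimates founders when one colour contributes much more than the other, which can happen with replicons sharing a plasmid. Your single-colour counts of 255 and 245 would show that the two contribute about equally, so a redesign has no imbalance to correct.

Take f = 750/1,250 = 0.60 and calculate λ = 4 artanh(f), which is about 2.8. State the usual assumption of independent Poisson founders, and bootstrap plants for an interval. Keep your construct and write up that estimate.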